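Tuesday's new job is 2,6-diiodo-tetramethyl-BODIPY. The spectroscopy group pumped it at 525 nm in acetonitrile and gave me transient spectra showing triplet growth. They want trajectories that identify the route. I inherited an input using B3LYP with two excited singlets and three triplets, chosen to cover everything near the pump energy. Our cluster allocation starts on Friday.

The pump energy tells me which state gets populated, but I also need the states it mixes with. These five are probably all ππ*, with spin–orbit couplings of a few cm⁻¹. Iodine lone-pair excitations can couple to them at up to 1,000 cm⁻¹ or so, enough to matter from 2 eV away.

Simply adding B3LYP roots won't do. It puts these nπ* charge-transfer states upward of 1 eV too low, inflating mixing that goes as (coupling/gap)².

Before Friday I'll get ten ADC(2) roots of each spin, and more if needed to find both iodines' nπ* states and the lowest C–I σ* states. I'll compare B3LYP, M06-2X and Tamm–Dancoff BHLYP by orbital character, using one triple-zeta basis and pseudopotential. Only functionals that keep those states near their reference energies qualify, even if the visible band comes out 0.4 eV too blue.

I'll budget for six excited singlets and ten triplets, then let my coupling table set the count. The effect on triplet rise time is unknown, so any spare hours go to a second functional.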